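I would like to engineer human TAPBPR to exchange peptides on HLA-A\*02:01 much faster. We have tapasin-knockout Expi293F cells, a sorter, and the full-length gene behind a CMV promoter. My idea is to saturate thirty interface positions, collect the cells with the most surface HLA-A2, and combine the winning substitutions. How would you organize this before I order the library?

Sorting on rescue by the full-length protein is the usual approach, but it can pass variants that are defective in editing. In your cells, overexpressed intracellular TAPBPR restores surface MHC-I even as the TN6 mutant, whose binding to folded MHC-I is disrupted.

1. Order the library in a different backbone, with the TAPBPR luminal domain joined to the HLA-G transmembrane domain. This is the change that counts. The fusion travels to the cell surface, where the wild-type version is functional in this assay: it rescues HLA-A2, and the TN6 version does not.

2. Include empty vector and both the wild-type and TN6 fusions in every experiment. Read surface HLA-A2 by flow cytometry 24 hours after transfection.

3. Deliver the library so that expressing cells generally carry one variant each. Sort for high HLA-A2, sequence the input and sorted pools, and calculate enrichment. Sort the same substitutions in intracellular TAPBPR for comparison.

4. Combine substitutions at positions that tolerate mutation, preferring those that enrich more in the fusion than in the intracellular protein.

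5. Test the combinations individually as fusions, scoring (mutant − vector)/(wild type − vector). Expect TN6 near zero. Check total and surface TAPBPR so that you do not dismiss a poorly expressed variant as inactive.

6. Purify the best ectodomains, because rescue is indirect. Follow fluorescent peptide loading by polarization, using HLA-A\*02:01 with a moderately stable placeholder that shows little spontaneous exchange. Fit one exponential at each TAPBPR concentration, then take the slope of apparent rate against concentration.

Good combinations can reach roughly ten to a hundred times the wild-type slope on your allotype or a close relative, though other allotypes may gain nothing. Go ahead with the fusion library, and choose your final editor by its purified-protein slope.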